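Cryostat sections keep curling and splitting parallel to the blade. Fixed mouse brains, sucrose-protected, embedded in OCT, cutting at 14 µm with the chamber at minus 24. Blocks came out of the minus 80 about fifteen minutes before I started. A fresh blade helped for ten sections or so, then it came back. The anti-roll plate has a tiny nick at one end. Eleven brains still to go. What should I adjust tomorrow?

Your blocks are most likely too cold, as fifteen minutes is too short after minus 80.

1. Move tomorrow's blocks to minus 20 tonight, then give them 30 minutes in the chamber at minus 18 to 20. If a few seconds of gloved thumb on the face improves the next section, cold is the cause.
2. If splitting persists, tighten the blade, holder and chuck, check the clearance angle, and cut slowly with a fresh stretch of blade.
3. For curling, set the anti-roll plate just beyond the blade edge, or use a chilled brush. The nick would cause perpendicular scratches, so just keep it clear of the tissue.

Settle this on an unneeded region first. If it still splits, try 20 µm, provided your analysis allows it.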